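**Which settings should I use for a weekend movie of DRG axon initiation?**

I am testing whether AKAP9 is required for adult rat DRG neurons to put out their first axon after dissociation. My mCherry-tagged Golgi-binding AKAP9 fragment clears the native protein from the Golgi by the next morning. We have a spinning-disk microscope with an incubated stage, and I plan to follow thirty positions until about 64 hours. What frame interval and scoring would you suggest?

**Best answer**

Change the construct before you tune the microscope. That fragment is fine for next-day staining or a quick EB3 movie around 36 hours, but neurons tolerate it too poorly for a weekend recording. A cell on its way to dying will look like your hoped-for phenotype, and the ones that last may barely express it.

Go with Cas9 knockout carrying a BFP marker. You might expect protein turnover to take too long, but in these cells AKAP9 is reduced by 48 hours, and most knockout neurons remain axonless out to 64.

Straight after dissociation, nucleofect around a million cells (one rat) with the AKAP9-targeting construct plus membrane GFP. Use 0.5–1 µg of each, capped at 2 µg total, and give fresh medium after two hours. Set up a non-targeting guide too, and ideally a second AKAP9 guide. Green cells lacking BFP make a handy extra comparison.

Keep spare dishes to stain for AKAP9 and GM130 at 48 hours, since you cannot count on depletion at 24. Do this even with borrowed guides, because the depletion timing rests on little evidence. Also check that γ-tubulin recruitment is lost, using GM130/γ-tubulin proximity ligation. Fix controls at the same time, as that signal comes and goes.

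As for settings, take a frame every 10–20 minutes over hours 24–64, at roughly 20–50 ms exposure. Have someone blinded mark the first sustained axon. Your result for each rat is the number of initiators over the number of viable cells that started axonless. Tally deaths and existing axons apart, and make sure the groups survive equally well.

You will be measuring initiation, which leaves elongation untested. Knockout also removes AKAP9 everywhere, so back up any Golgi claim with short fragment experiments. Its exact safe window is uncertain, so monitor survival in your cultures.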